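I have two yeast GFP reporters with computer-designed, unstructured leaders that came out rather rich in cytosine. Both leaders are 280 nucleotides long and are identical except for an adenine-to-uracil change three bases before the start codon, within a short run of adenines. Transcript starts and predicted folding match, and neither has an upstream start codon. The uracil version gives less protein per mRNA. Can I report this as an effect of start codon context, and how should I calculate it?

Yes, you can. Cytosine-rich repressive motifs confound designed leaders when their number differs between constructs, as when longer leaders accumulate more copies. Your leaders have the same length, cap end and cytosine-rich stretches, so any such repression is shared.

Go ahead with the ordinary comparison. For several independent transformants, subtract autofluorescence and divide GFP by reporter mRNA. Take logarithms, calculate the difference between the two group means with its confidence interval, and convert back to a fold change. Report that as the context effect in this leader.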